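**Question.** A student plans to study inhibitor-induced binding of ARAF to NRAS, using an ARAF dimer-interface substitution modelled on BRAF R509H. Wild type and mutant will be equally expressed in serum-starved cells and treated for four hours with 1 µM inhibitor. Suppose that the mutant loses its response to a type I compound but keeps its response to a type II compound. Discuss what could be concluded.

**Model answer.** All the evidence comes from one transplanted mutation, whose other properties are untested. One piece of a protein commonly supports several activities, so a phenotype may overstate the role of the activity being targeted. A domain swap intended to stop cleavage of the fly receptor Robo3 illustrates the danger: it destroys binding to a partner that raises the receptor's surface level, so feeble signalling would not show that cleavage matters.

Here the inhibitor is the partner that might be lost. The type II response offers no assurance about type I binding, since the classes favour different conformations. The student could therefore invent a dimer requirement peculiar to one class.

BRAF gives specific grounds for doubt. Its R509H mutant binds type I inhibitors about four- to sevenfold more weakly, whereas type II inhibitors bind normally and still dimerize it. Whether ARAF behaves this way needs checking, and neither response is yet interpretable. The student should measure each compound's Ki on purified wild-type and mutant ARAF kinase domains, then measure cellular dimerization across doses that allow for any shift. Only with binding preserved and dimers abolished would loss support dependence, or retention support independence.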